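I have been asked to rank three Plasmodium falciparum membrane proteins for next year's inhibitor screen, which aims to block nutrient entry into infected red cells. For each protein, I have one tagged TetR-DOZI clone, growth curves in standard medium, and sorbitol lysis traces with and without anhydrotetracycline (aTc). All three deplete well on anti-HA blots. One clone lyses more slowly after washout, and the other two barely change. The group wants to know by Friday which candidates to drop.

Dropping those two assumes that their +aTc cultures transport normally, and nothing in this folder shows that. The tag, incomplete restoration of translation or drug selection could have lowered permeability in both arms. That loss would cancel in the ratio, and I might discard the protein that matters most. I need the unmodified parent before I rank anything.

I will assay the parent and all three clones together, at matched stages, with and without aTc. Any culture on blasticidin S first needs about four weeks off it, since that selection can suppress permeability. Taking P as the reciprocal of the lysis half-time, I will calculate these ratios in order:

B = P(clone, +aTc)/P(parent, +aTc)

W = P(clone, −aTc)/P(clone, +aTc)

Provided aTc leaves the parent unchanged, B × W is the share of normal activity left. All three numbers get confidence intervals.

Where B is near one, I can trust the existing comparison, although a flat result could mean sufficient residual protein, redundancy or no involvement. Where B is low and W is near one, I will write that the clone is already impaired and that further depletion changed nothing detectable.

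A low B would send me to independent clones, a tag-only control and an aTc titration. Toxicity may cap the dose, so failed rescue would settle nothing. I also need antibodies against the native proteins, because the parent has no HA to detect.

For either flat candidate, I will propose a knockout, inducible if necessary, and check whether paralogue expression has risen. If an allele-specific inhibitor exists, continued sensitivity after depletion would indicate that leftover protein still contributes.

The growth curves cannot stand in for this work, since rich medium can sustain parasites with poor uptake. On Friday I will list both candidates as unresolved and ask for the parent to be thawed.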